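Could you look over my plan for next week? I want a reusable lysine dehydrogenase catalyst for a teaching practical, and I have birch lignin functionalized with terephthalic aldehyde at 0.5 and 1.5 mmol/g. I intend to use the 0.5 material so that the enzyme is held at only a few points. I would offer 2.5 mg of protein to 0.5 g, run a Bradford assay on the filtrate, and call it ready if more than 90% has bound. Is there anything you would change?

Switch to the 1.5 mmol/g lignin. This enzyme binds almost completely to either grade, so both would pass your Bradford test, yet the dense one gives roughly thirty times the activity. Coat it for a further two- to threefold gain: incubate 0.5 g for 16 h with 5 mL branched 60 kDa polyethyleneimine (10 mg/mL, 100 mM bicarbonate, pH 10), filter, reduce with 5 mL sodium borohydride (1 mg/mL, 1 h) and wash. Bind your enzyme in 5 mL of 10 mM phosphate, pH 8, for 1 h at 25 °C. Approve the batch on the washed solid's activity.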